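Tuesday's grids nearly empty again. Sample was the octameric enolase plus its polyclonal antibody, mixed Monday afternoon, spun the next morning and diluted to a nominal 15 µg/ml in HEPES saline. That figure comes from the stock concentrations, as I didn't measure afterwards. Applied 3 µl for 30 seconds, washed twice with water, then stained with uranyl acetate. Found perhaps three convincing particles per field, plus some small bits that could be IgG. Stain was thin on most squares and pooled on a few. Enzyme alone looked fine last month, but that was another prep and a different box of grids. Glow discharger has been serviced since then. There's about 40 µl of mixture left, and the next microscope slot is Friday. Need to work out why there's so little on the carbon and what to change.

Most likely I made an immune precipitate and spun it out. An octamer with polyclonal antibody overnight is ideal for building a lattice, so the real concentration could be far below 15 µg/ml. Next likeliest is poorly hydrophilic carbon, which would fit the patchy stain, the new grids and the serviced discharger. A bad enzyme prep comes third.

Before Friday:

1. I'll check Monday's tube for a pellet, if I still have it, and run any pellet beside the supernatant and a matching amount of enzyme stock on a gel. A nonreducing gel will keep IgG heavy chain from overlapping enolase. If only diluted mixture remains, it will need silver stain. Missing enolase would confirm the loss.
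2. I'll check that a water drop spreads on a freshly discharged grid. If it beads, I'll check the settings, starting around 15 to 25 mA for 30 to 60 seconds, or borrow another unit. Grids should be used within half an hour.
3. I'll stain this prep of enzyme alone at 15 µg/ml, on both new and known good grids. If both look good, the mixture is at fault. If only the new ones fail, it's the grids. If both fail despite good wetting, I need to check the enzyme's concentration and assembly.
4. I'll mix fresh complex at near grid concentration, with about 0.5, 1 and 2 IgG per octamer, and stain after five to ten minutes without spinning. Dilution and short incubation limit the lattice, and any clumps will stay visible.
5. I'll adsorb for 60 seconds, wash once and leave a thin film of stain when blotting. The leftover 40 µl is worth one grid with a three-minute adsorption, undiluted.

If the fresh mixtures still clump, I can adsorb enzyme first and then float the grid on antibody. The lasting fix is Fab fragments, which can't crosslink, so I should get a papain digest under way if I need well-decorated single particles.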